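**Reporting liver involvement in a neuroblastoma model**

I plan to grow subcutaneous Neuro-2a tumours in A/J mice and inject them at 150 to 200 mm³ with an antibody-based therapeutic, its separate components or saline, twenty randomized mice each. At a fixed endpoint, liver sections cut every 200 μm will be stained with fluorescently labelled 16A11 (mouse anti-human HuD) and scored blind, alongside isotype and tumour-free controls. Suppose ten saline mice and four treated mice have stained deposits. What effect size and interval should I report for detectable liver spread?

The counts depend on an antibody raised against human HuD recognising a mouse tumour, so that deserves a moment's thought. The region bound by 16A11 is conserved in mouse, and the antibody also recognises the related neuronal proteins HuB and HuC. That breadth is harmless here, because the task is to distinguish neuroblastoma deposits from liver cells, which lack neuronal Hu proteins. Your isotype and tumour-free controls cover background staining, so the counts can be taken as they stand.

The mouse is the unit of analysis. Deposits were detected in 10 of 20 saline mice (50%) and 4 of 20 treated mice (20%). The absolute difference is the most direct effect size, and a Newcombe score interval suits groups this small. The risk ratio is 0.40, with an approximate 95% interval of 0.15 to 1.07 by the log method, and the two-sided Fisher exact p is about 0.10. The Newcombe interval only just excludes zero, so the methods fall on either side of the conventional threshold. Choose your primary analysis in advance and describe this evidence as suggestive.

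Report that detectable liver spread occurred in 20% of treated mice versus 50% of saline mice, **an absolute reduction of 30 percentage points (95% Newcombe confidence interval, about 0.5 to 53 points)**, compatible with anything from almost no benefit to a large one.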